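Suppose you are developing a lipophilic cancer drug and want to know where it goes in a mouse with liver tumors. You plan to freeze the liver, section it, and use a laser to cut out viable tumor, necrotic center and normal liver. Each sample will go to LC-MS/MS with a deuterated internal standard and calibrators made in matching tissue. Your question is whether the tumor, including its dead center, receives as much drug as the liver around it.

Most of you would divide tumor by liver and expect any losses to cancel. The tuberculosis drug SQ109 shows why that can fail. In irradiated frozen lung from infected rabbits, its microdissected values sit some tenfold under homogenates for cellular lesions, but only about 2.5-fold under for uninvolved lung. That makes an apparent fourfold difference, and careful technique doesn't remove it. The internal standard arrives at extraction, so it tells you nothing about drug that disappeared beforehand or never left the section. We can't yet say that other drugs and organs do this, so you test yours.

First, keep dissection brief and get extraction working as well as you can.

Second, take a few dosed mice. For both viable tumor and liver, prepare a homogenate, a section extracted straight away, and the next section put through microdissection. If only the microdissected sample drops, suspect handling. If both sections drop, suspect cutting, extraction or calibration.

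Third, divide homogenate by microdissected concentration, tissue by tissue, in the same mice. Those are your multipliers. Match viable tumor with viable tumor, because scaling to an entire nodule could wipe out the regional difference you came to measure. Check that multiplied values follow homogenates across mice and sampling times.

Fourth, if the necrotic center is too small to homogenize, lend it the multiplier from its nearest relative, probably viable tumor. Then redo the comparison with plausibly smaller and larger values.

Is this certain to give the right answer? No. It treats homogenates as the truth, so agreement shows only that your measurements are consistent. And the borrowed multiplier has no direct check at all.

So decide this way. With no gaps, use the raw values. With equal gaps, keep the ratios and adjust the concentrations. With unequal gaps, scale each tissue first, and claim about the necrotic center only what holds across your whole range.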